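A depletion assay is meant to measure drug metabolism by following the drug's disappearance from a liver preparation. Yet greasy drugs also vanish without being metabolised, to an extent that differs between preparations for unknown reasons. A borrowed control can therefore invent metabolism.

Similarly, ATP extracted from a purified protein is taken to show how much added ATP it bound. Some may have been there already, probably from the bacteria that made it, and a protein-free blank misses this. In each case the sample holds a contribution that its control doesn't reproduce.

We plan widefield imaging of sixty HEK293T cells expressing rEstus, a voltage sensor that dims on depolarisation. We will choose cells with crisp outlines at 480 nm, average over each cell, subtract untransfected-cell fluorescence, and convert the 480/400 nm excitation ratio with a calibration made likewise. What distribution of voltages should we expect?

Here too the blank lacks something, namely the sensor, so any sensor signal unrelated to voltage survives subtraction, as the pre-existing ATP does. Internal compartments, probably acidic ones, can supply such signal at 400 nm while looking dark at 480 nm. They enlarge the denominator, mimicking depolarisation. The calibration, like the borrowed control, fits only an average sample. Expect an exaggerated spread, with the most affected cells reading too positive: 10% extra at 400 nm turns −50 mV into about −41 mV.

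Measure only the plasma membrane instead. Draw a rim-width band on the 480 nm image, cut out parts that touch internal spots at 400 nm, and use those pixels in both channels, for calibration cells as well.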